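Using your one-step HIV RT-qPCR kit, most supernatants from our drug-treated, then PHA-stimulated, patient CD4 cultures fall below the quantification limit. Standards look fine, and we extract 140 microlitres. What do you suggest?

The likeliest problem is too little virus in 140 microlitres, since cultures from suppressed donors often release very little. I'd pellet 1 mL of clarified supernatant at about 21,000 to 24,000 g for an hour at 4°C, leave 140 microlitres behind, and extract that with carrier RNA. Use the smallest recommended elution and largest permitted template volume.

In the same run, check these possibilities:

1. Stimulation may be weak, or the drug toxic. Compare viability and CD25 with vehicle-treated, PHA-stimulated cells. Wash the drug out thoroughly, and try CD3/CD28 beads if activation is poor.
2. There may be too few infected cells. If vehicle cultures are also low despite good activation, use 2 to 5 million CD4s per replicate and sample on days three and six.
3. RNA may be lost or amplification inhibited, which unextracted standards won't reveal. Spike control RNA into one sample after adding lysis buffer, and separately into an eluate. Losing only the first points to extraction, while losing both suggests inhibition, so repurify or dilute.

If only treated cultures are low, with normal viability and activation, you may have a real drug effect. Report those values as below the quantification limit rather than zero. If concentrating isn't enough, switch to cell-associated HIV RNA, so freeze the cell pellets too.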